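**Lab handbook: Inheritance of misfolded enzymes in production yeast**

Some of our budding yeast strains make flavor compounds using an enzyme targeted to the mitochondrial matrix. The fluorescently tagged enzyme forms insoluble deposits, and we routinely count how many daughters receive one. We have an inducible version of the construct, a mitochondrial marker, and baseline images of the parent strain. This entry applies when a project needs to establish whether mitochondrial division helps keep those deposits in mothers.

The usual approach is to knock out DNM1 and count again, but this also changes mitochondrial architecture. Continuing fusion creates nets that concentrate deposits, which can conceal a retention defect or even reverse it. Dividing by inherited mitochondrial volume fails because the deposits are unevenly distributed.

1. **Delete DNM1 first.** Removing fusion first fragments mitochondria and causes loss of their DNA. Save the single mutant as a morphology control.
2. **Delete FZO1 in that strain.** The double mutant remains tubular and supplies the main comparison with the parent.
3. **Build dnm1Δ mgm1Δ separately.** Its tubules probably have an interrupted matrix, so it probes the remaining clustering within that compartment.
4. **Add the enzyme construct, preferably last, and check each strain.** Frames taken ten seconds apart should confirm tubules without fission in both double mutants.
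5. **Induce for about 90 minutes.** You need several deposits, and continuous expression tends to leave just one or two.
6. **Film for another 90 minutes or longer.** Log deposit number, mean distance from their centroid, and location in nets or tubules, to reveal where gathering happens.
7. **Score buds receiving any deposit in 150–300 cells per strain.** Repeat at matched initial counts, because extra deposits give extra chances of transfer.
8. **Calculate t = x²/(2D).** Here x is deposit spacing and D is the diffusion coefficient relative to the mitochondrion. A time much longer than observed clustering argues against diffusion alone.
9. **Read both measurements together.** Slower gathering with more transfer in dnm1Δ fzo1Δ supports a role for remodeling. Expect stronger effects in dnm1Δ mgm1Δ, although altered cristae complicate that strain.
10. **Examine fission placement in the parent.** Both double mutants also lack fusion and cannot settle this. Scale sites from deposit edge (0) to nearest tip or branch (1), and test for uniformity.

These expectations rest on one model protein in one background, so use step 6 to check that our enzyme behaves similarly.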